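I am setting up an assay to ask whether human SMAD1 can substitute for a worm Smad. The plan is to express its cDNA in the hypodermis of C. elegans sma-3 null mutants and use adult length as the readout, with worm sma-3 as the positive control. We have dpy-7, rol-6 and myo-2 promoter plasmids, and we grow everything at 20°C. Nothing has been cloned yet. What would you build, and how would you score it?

Most people would reach for dpy-7 or rol-6, since both are established hypodermal drivers. However, these collagen promoters can fail to restore length even with the worm's own Smad. You could then blame the human protein for a fault in its delivery. Expression that rises and falls with molting might be responsible, though that idea has not been tested.

1. Obtain elt-3 as your first hypodermal driver. This preference is provisional, because laboratories have seen different outcomes, so check it with worm sma-3 before interpreting SMAD1.
2. Put both coding sequences under the native sma-3 promoter too, to see how much rescue each can achieve. Small introns are worth keeping, but leave out large ones that may hold enhancers. Confirm that tags are harmless.
3. Inject the hypodermal constructs singly and together with pharyngeal constructs encoding the same protein. Include pharynx-only arrays, using myo-2 and, if obtainable, marg-1 for marginal cells. A construct that seems inert can add substantial length in such a mixture.
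4. Select fluorescent larvae to start several independent lines. Choosing adults invites size bias.
5. Measure synchronized worms at 96 hours from egg laying and again at roughly 120 hours, when all are laying. The first reading can overstate rescue because rescued animals develop faster.
6. Report 100 × (transgenic mean / non-transgenic sibling mean − 1) per line, alongside the native-promoter value.
7. If a pharyngeal driver rescues, look for stray hypodermal expression in long reporter exposures, and verify that it cannot correct a dpy-7 mutant when driving dpy-7.

Judge SMAD1 only in configurations where worm sma-3 works, remembering that even elt-3 may give just partial rescue. Before calling the human protein inactive in the hypodermis, see whether adding its hypodermal construct improves on pharyngeal expression alone.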